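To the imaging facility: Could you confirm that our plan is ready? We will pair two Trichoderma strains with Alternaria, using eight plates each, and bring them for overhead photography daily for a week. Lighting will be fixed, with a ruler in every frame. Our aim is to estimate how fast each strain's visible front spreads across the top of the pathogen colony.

Reply: We always pause when photographs are used to compare fungi, since a camera records neither thickness nor covered growth. Trichoderma can invade underneath a colony or grow more densely over it, so images can miss differences in total colonization.

That mistake requires reading coverage as an amount of fungus. Your question is about movement across the surface, which is exactly what photographs record, so the plan is ready.

Keep the camera height constant, mark the point of first contact, and measure the front's advance from it each day. Fit a rate for each plate, and compare the strains in millimetres per day.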